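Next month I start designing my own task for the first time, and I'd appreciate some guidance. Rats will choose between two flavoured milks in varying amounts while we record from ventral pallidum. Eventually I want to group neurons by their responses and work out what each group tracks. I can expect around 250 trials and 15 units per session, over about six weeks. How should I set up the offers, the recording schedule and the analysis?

Design the offers so that your candidate variables come apart, because no analysis can separate variables that always move together.

- Pilot until each rat trades flavour against amount consistently. Start with drops of about 15 to 20 µl and one to four per offer, shrinking them if rats fill up early.
- Use about ten offer pairs spanning indifference, including forced choices and the same ratio at different totals. Randomised across sides, that gives roughly 12 trials per condition.
- Separate cue, choice and delivery by about a second each, and record licking and movement, which both influence ventral pallidum.
- Train before the six weeks begin, then record five days a week with fixed offers and feeding times. That gives up to 450 units, ideally from at least four rats. Advance movable electrodes between sessions to limit repeats.
- Fit each session's choices logistically to get relative value, checking early against late trials for satiety. Pool only sessions with similar relative values, since shifting preferences can blur the groups.
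- Cluster normalised condition averages with k-means, and compare silhouettes with a null that preserves covariance. Use held-out trials to test whether groups track offer value, chosen value, flavour or side. Groups tracking correlated variables can merge, so the best match to the clusters may include too few variables. Cross-check the number with regression. If responses form a continuum, report per-neuron regressions instead.

Before training starts, simulate neurons on your planned offers, with realistic noise and day-to-day shifts in preference, and check that the analysis recovers them. Changing the design costs nothing at that stage.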